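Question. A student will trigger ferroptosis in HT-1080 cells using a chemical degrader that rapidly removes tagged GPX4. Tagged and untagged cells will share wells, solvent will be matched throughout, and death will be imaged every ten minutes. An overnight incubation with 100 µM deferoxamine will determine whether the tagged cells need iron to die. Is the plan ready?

Model answer. Solvent effects are a familiar objection, but matching takes care of them.

The weaker point is that the conclusion rests on one compound getting into intact cells. When delivery falls short, a real target goes undetected. Bacterial curli fibers can similarly be missed in gut samples, possibly because debris shields them from the acid that releases their subunits.

Here membranes restrict deferoxamine, so death might falsely appear iron-independent. With light-driven GPX4 degradation in HeLa cells, even hours of pretreatment can stop spread without saving triggered cells, whose iron is probably out of reach.

That finding is inconsistent across labs and only a suspicion for this trigger. To settle it, add wells with membrane-permeable 2,2′-bipyridyl at 100 µM, starting 30–60 minutes before the degrader. Test bipyridyl alone for toxicity, confirm that GPX4 still disappears, and compare the chelators in tagged cells identified beforehand.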